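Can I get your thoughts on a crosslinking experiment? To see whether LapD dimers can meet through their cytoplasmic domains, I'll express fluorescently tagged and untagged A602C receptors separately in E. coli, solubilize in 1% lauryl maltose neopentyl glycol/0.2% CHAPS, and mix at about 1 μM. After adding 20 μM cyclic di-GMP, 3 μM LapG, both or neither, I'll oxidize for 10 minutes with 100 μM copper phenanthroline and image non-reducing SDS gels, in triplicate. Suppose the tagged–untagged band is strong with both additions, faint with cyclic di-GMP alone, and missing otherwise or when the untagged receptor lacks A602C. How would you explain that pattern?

The pattern indicates that cyclic di-GMP and LapG together promote association between LapD dimers, most simply as a dimer of dimers, with their cytoplasmic EAL domains meeting near residue 602.

Because the receptors were expressed separately, they enter the mixture as preformed tagged and untagged dimers, and the mixed band reports contact between those populations. Its dependence on A602C in the untagged partner identifies the link as a disulfide between the engineered cysteines. Cyclic di-GMP alone shifts a small fraction out of the autoinhibited state, giving the faint band. LapG binding to the periplasmic domain stabilizes the activated state, so the two together give much more.

Detergent does let receptors meet in orientations that a bilayer would restrict, so could this just be collision or sticking between freed proteins? If so, I would expect a band without ligands too, since every sample has the same detergent, receptor concentration and oxidant. Instead, the contact requires the receptor's natural signal and is strengthened by a partner binding at the opposite end of the protein. That is the behaviour of a receptor whose coupling across the membrane-spanning region is intact. Nor is 1 μM especially crowded compared with confinement in a membrane, where the EAL domains would all face the same side.

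You can reasonably conclude that LapD dimers can meet through their cytoplasmic domains, and that the two ligands cooperate to drive that contact.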